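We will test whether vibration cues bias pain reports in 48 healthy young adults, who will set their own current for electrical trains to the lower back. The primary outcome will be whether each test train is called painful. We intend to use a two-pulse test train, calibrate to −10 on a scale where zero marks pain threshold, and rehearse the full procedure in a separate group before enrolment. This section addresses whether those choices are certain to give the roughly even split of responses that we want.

Most investigators would first allow a small margin below threshold and recalibrate between blocks. In this paradigm, that leaves roughly three quarters of test trials painful, even with five pulses reduced to three. Two pulses and a −10 target are reasonable next attempts, but neither is proven, and together they could make the stimulus too weak. We will therefore treat them as provisional.

The rehearsal will decide the settings. Test trains will be computer-delivered among painful and non-painful conditioning trials. After each recalibration, we will compute the proportion called painful under each cue and average the two. We will also confirm that the painful conditioning train still hurts at the lower current.

If the average lies well above 50%, we will weaken the test train, and if well below, we will strengthen it. Every change will trigger another rehearsal.

Our measure of conditioning will be the within-participant difference between cues for an identical stimulus, since the overall rate also reflects calibration and drift. Enrolment will open when the rehearsal rate remains near 50% throughout the session.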